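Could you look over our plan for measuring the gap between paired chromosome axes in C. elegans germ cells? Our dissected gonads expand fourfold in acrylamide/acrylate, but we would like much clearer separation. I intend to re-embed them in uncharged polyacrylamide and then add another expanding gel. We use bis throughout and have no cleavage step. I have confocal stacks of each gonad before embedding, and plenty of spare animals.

Add a radical treatment ahead of both re-embeddings. A finished bis gel still has dangling vinyl groups that no wash can extract. Casting straight into it lets the new polymer graft onto the old, which may limit or skew the enlargement of your axis gap.

Put the expanded gonads in pure water with 0.2% each of ammonium persulfate and TEMED. Leave out all monomer, so that the radicals spend those groups without building another gel. Allow 2.5 hours at 37 °C on a slow shaker. Clear the initiator with half an hour in water at 37 °C and half an hour at room temperature.

Stain the axes, swell the gel again and cast the uncharged network. Without that support, the ionic monomer would cost you about half the width. Repeat the treatment and washes for this network's own vinyl groups, confirm that the axes still fluoresce, and cast and expand the last gel.

How much gonads benefit is uncertain. Run your spares untreated, and register both sets to their starting stacks to compare enlargement and warping.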